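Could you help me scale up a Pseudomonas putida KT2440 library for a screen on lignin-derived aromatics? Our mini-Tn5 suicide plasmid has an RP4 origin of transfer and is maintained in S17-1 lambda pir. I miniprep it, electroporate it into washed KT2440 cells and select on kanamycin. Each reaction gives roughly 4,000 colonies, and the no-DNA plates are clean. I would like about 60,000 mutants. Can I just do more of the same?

The usual approach is to scale up delivery, and its flaw appears when that means crowding recipients with RP4 donors. Ordinary suicide plasmids provide no entry exclusion, so cells can be mated repeatedly until they die. In that setting, expressing trbK from the incoming DNA protects them and recovers more mutants.

Your plasmid, however, arrives as purified DNA by electroporation. The S17-1 cells never meet KT2440, and an origin of transfer cannot cause mating by itself. Adding trbK would do nothing for you, so go ahead with the present construct.

Divide the target by the yield per reaction: 60,000 divided by 4,000 is fifteen reactions. Prepare about twenty to allow for variation, keeping the DNA amount, cell density and pulse settings that already work. Keep recovery short so that you do not mistake sibling cells for new mutants, and include a no-DNA control. Plate a dilution of each reaction to estimate its yield, and check some colonies for loss of the backbone. Finally, pool and freeze the library, and sequence the junctions to count distinct insertions.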